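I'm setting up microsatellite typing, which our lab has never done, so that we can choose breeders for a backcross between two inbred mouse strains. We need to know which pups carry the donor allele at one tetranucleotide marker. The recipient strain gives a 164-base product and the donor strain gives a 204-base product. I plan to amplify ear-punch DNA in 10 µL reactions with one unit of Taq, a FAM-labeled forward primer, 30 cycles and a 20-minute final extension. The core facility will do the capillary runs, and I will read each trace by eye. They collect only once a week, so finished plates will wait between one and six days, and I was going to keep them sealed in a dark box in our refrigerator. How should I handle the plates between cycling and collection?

The storage only has to preserve one distinction: whether a pup shows the 164-base peak alone or also has a peak at 204. The alleles are 204 − 164 = 40 bases apart, so a misleading change would have to erase the donor peak or create one.

Taq survives cycling and may continue adding an untemplated A in the cold, so plates held for six days could differ slightly in peak shape from those held for one. However, the 20-minute final extension should already have driven that addition well toward completion, and a one-base shift cannot confuse these alleles. Neither can stutter, which arises during cycling and falls mainly four bases below the true peak.

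Loss of signal would matter if it selectively hid the donor allele. Short double-stranded products are stable for well over six days in refrigerated PCR buffer, and the dark box protects FAM from bleaching. Both alleles also carry the same dye in the same well, so any fading would affect them together. Preferential amplification of the shorter allele would be settled before storage began.

Evaporation is a consideration with 10 µL reactions, but the plates will be sealed and cold, and a little water loss would concentrate both products equally. Nor could a trace of stray donor DNA grow into a false peak during the wait, since amplification requires thermal cycling.

The proposed handling is therefore right. The plates should stay sealed in the dark box in the refrigerator until collection, and it is very likely that they will give the same genotype calls after six days as after one.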